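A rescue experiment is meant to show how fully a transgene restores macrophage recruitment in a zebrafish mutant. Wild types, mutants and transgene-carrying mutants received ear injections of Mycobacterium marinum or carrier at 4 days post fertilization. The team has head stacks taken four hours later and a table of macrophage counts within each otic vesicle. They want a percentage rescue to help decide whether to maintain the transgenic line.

Start with what produces a count. Infection attracts R macrophages, of which a fraction f enters the vesicle. After background subtraction, the interior holds fR and the nearby tissue holds (1 − f)R.

With injection on day 3, enough cells enter for the interior to serve as the readout. On day 4, f is lower and cells remain around the ear. Interior differences between groups consequently shrink. Percentage rescue divides by one such difference, so it becomes unstable. The evidence is qualitative and supplies no value of f to correct with.

Adding the compartments removes the unknown, because fR + (1 − f)R = R.

The team should therefore recount the vesicle and a band around it. The band's fixed width is the distance at which infected and carrier density profiles merge in pilot wild types. Since both compartments can contain resident and wound-attracted cells, each group's R is its mean infected total minus its mean carrier total. Then:

Rescue (%) = 100 × (R_transgenic − R_mutant) / (R_wild type − R_mutant).

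Before deciding, they should confirm that the denominator clearly exceeds zero and that modestly resizing the band preserves the conclusion.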